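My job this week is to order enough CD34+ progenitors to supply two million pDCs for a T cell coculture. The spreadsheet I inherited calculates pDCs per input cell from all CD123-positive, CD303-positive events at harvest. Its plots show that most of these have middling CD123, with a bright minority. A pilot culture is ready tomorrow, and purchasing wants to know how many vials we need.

In CD34-derived cultures, CD303 signal on CD123-intermediate cells can be mostly nonspecific, probably from CD64 holding the antibody. Routine Fc blocking can leave it intact and FMOs cannot expose it, so my order could fall severalfold short. Tomorrow I'll stain pilot aliquots after either our routine block or human IgG plus TruStain FcX (initially 2.5 µL each in 50 µL, 15 minutes, room temperature, no wash). If only the bright cells keep CD303, I'll divide two million by their yield per progenitor. Persistent intermediate staining would need CLEC4C mRNA confirmation before entering my estimate.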